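Dear colleague,

A hurried reader of a fly PCR gel would take a normal band to mean that a transposon had left its gene unharmed. Yet such a line can lack detectable protein, possibly owing to a small regulatory lesion elsewhere, and may even end up serving as a control.

An immunologist can be equally misled by an HIV antibody that never reaches half-inhibition on many strains. Scored against that mark, its real activity counts for nothing. Both tests were designed around the commonest form of a positive, and overlook other forms.

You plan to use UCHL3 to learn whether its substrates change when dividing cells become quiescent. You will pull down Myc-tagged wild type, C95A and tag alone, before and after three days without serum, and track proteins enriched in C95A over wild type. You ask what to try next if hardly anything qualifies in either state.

I would look among the rejects. Your enrichment rule, like band size or half-inhibition, decides what gets examined at all, and could persuade you that there is nothing to track. As it happens, C95A loses Ku80, which wild-type UCHL3 binds and can deubiquitylate in vitro. Free ubiquitin probably stoppers the mutant. A gentler cutoff helps the immunologist, but won't recover a protein that has moved in the opposite direction.

Within each growth state, test wild type against tag as a separate screen, beginning at twofold enrichment and a 5% false discovery rate. Add the mutant's hits over tag, and keep consistent wild-type-only binders as candidate substrates. If a ubiquitin blot shows strong mono- or di-ubiquitin bands only with C95A, follow those binders into quiescence first.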